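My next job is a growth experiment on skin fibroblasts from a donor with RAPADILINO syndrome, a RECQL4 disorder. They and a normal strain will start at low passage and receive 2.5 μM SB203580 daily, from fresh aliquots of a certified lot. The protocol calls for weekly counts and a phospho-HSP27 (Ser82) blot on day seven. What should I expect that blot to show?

Dead inhibitor is the standard fear, but fresh, certified aliquots make that unlikely. I'm less comfortable about carrying an indirect indicator into an unfamiliar genetic background. A site served by several kinases reflects their combined work, so it follows the one I care about only where that one dominates.

I expect the normal strain's band to fade as p38 stops activating MK2. The patient's band might not, and I could end up labelling the strain drug-resistant and distrusting a valid growth curve.

In the related Rothmund–Thomson syndrome, fibroblasts can hold their phospho-HSP27 steady although SB203580 has blocked p38. That observation is thinly supported, has no known mechanism, and isn't firmly tied to RECQL4. It gives me grounds to check my strain, but no confident prediction.

I'll add a total MK2 blot, to read p38's immediate substrate in vehicle and drug cultures of both strains while they're cycling. I need a clean doublet at 45–50 kDa in vehicle, and can use anisomycin (30 μM, 45 minutes) to help place the activated upper band. If that band goes and the lower stays, I'll record successful inhibition and keep the dose. HSP27 earns a place in later checks only if it falls along with it.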